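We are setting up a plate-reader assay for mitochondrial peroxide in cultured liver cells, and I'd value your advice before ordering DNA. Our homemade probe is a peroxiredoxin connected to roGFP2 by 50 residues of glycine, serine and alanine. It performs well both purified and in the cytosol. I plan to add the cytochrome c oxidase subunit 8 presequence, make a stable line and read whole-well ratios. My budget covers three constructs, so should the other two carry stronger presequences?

Spend those three constructs on linker length. A long flexible linker can leave a fusion fully functional in the cytosol while preventing it from accumulating in mitochondria. Your wells would still fluoresce and respond, but you would be reading the wrong compartment. Stronger presequences and different linker compositions are untested ways around this.

1. Keep your presequence on all three. Make a 30-residue linker the main design, retain 50 for comparison and add one of about 20.

2. Express each transiently and image it against a mitochondrial marker before making any stable line. Diffuse cytosolic signal suggests failed targeting. Missing signal may instead reflect poor expression or degradation.

3. Check each variant's peroxide response, since too short a linker could hinder contact between the domains.

4. Choose one that both localizes and responds. Mutate its catalytic cysteines for a control with the same linker, and calibrate by full reduction and oxidation within the mitochondria.

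The support for 30 residues is qualitative and comes from a different fusion, NTRC–roGFP2, so let your own comparison decide.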